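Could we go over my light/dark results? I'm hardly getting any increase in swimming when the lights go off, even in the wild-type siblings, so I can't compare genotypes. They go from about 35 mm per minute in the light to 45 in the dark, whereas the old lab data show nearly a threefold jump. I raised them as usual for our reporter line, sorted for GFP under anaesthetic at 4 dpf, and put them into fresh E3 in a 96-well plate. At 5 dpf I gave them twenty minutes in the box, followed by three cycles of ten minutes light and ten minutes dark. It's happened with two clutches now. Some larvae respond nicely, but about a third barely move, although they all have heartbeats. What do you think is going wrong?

My bet is PTU, if your reporter routine includes it, since it affects eye development, thyroid function and swimming beyond an overnight washout. I'd check these in order:

1. If you use PTU, omit it and sort before pigment hides the GFP, or after tracking.
2. Check the quiet larvae for uninflated swim bladders. Keep them in shallow dishes until inflated, and record exclusions by genotype.
3. Prolonged anaesthesia or rough handling could contribute, so sort briefly and use a wide-bore pipette.

Split one clutch with and without PTU, leave half of each unsorted, and track them together at your old assay's time of day. If even untreated, unsorted fish respond poorly, check for light leaks, confirm brightness and 28°C, and try 6 dpf.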